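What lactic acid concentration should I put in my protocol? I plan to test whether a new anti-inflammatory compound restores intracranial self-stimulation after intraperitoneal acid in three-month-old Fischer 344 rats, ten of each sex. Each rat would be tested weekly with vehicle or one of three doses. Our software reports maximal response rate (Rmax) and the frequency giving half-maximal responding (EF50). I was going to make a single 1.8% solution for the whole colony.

Choose it from a pilot in each sex. In young Fischer 344 rats, 1.8% lowers Rmax in females but not males, even though their baselines look alike. Your compound could have nothing to reverse in half your animals. Males show a comparable drop at 5.4%, and less might do, but limited evidence suggests that one such injection can almost stop females responding, with recovery still incomplete two weeks later. Results differ between labs, so check your own colony as follows.

1. Train until baselines are steady. A workable rule is that Rmax and EF50 stay within 15% of their means for five sessions. Save these original values.
2. Give a few trained rats of each sex saline, 0.9% acid and then 1.8% acid, at 1 ml/kg on separate days.
3. Record both measures before and after each injection. The percentage drop in Rmax is 100 × (before − after) / before. Keep EF50 too, since 1.8% raises it in males but not consistently in females. Matching Rmax may not match the whole effect and need not mean equal pain.
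4. Go higher in small steps only where you lack a clear, partial drop. Do not give the females 5.4%.
5. Before every retest, confirm that each rat is back at its original baseline. A comparison within one session hides depression left over from last week.
6. Include ketoprofen as the positive control, at 3 mg/kg subcutaneously 30 minutes before acid. It counters the Rmax drop in both sexes.

If one concentration produces similar, partial, reversible depression in males and females, use it throughout. If none does, a reasonable option is to give each sex the concentration that yields a similar Rmax drop. In that case, analyze your compound separately in each sex, because a difference between them could come from either sex or acid strength.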